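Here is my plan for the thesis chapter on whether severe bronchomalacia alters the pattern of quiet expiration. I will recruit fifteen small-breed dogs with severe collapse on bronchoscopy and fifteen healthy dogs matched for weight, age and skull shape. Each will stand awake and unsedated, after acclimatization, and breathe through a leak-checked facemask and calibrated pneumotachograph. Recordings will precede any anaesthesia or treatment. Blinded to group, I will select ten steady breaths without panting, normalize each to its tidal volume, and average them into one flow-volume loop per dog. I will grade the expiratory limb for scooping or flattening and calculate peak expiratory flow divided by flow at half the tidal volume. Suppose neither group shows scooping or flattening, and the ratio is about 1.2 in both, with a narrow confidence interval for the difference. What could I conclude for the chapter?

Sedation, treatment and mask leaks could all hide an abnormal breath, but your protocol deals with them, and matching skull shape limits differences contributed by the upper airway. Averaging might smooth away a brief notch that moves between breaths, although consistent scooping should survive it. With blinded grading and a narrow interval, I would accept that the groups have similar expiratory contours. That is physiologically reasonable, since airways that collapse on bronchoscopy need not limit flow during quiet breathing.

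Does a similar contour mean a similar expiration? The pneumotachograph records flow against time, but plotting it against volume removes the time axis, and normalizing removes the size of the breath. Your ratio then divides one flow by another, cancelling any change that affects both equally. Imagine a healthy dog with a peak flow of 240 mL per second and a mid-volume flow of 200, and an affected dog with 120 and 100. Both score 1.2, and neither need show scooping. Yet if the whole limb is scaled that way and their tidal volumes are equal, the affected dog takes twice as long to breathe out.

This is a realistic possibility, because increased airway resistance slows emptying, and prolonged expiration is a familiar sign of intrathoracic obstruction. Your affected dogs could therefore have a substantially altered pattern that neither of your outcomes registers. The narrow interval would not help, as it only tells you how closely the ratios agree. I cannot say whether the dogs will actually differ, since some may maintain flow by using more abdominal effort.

What would such effort do to the breath? It could drive most of the air out early, leaving a small remainder to seep through narrowed bronchi. Peak and mid-volume flows would look healthy, and the slow phase, moving so little air, would shrink to a corner of the loop. Even total duration might change little, with the quick start offsetting the slow finish. You need to see how flow is distributed within the expiration.

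Experimental evidence from severely affected dogs, though not extensive, is what tells us that this pattern occurs and that the tail can take up most of expiration. The plots you propose could neither confirm nor exclude it.

From the result you describe, I would claim only similar loop shape. While still blinded, take the same ten breaths and plot flow and volume against time, making sure that noise around zero does not end a breath early. Compare the groups on the proportion of expiration that remains once flow has fallen below a quarter of its peak, and report expiratory time and absolute flows beside it to cover uniform slowing. None of this requires another recording.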